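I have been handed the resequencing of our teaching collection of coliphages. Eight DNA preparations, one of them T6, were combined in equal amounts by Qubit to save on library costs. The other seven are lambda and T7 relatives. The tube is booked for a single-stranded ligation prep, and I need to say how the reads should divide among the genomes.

Reads come from the DNA actually pipetted, and here a dye decided the volumes. T6 has glucosylated hydroxymethylcytosine, like T4, which Qubit seems to under-read threefold. I would fear dropout with multiple displacement amplification, but ligation retains such DNA reasonably well, so I expect roughly two to three and a half times the intended share.

I will triple T6's mass and renormalize, giving 3/(3 + 7), or 30%, instead of 12.5%. That factor is borrowed from T4, so I should check it by dividing clean T6's absorbance-to-Qubit concentration ratio by lambda's.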